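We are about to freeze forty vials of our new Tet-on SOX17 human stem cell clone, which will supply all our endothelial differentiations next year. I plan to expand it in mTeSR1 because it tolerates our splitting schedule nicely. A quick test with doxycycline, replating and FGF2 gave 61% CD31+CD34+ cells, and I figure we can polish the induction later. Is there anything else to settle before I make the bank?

Accepted answer: Settle the growth medium now, because polishing the induction may never recover what you lose there. Several passages in E8, which lacks albumin, can take SOX17/FGF2 conversion from about six cells in ten to about nine. Carry part of your clone through three E8 passages, then convert it next to the mTeSR1 culture with the same doses and harvest day. If CD31/CD34 purity improves, fill your bank from the E8 culture. Do run that check, since the effect has only been shown in one line and one laboratory.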